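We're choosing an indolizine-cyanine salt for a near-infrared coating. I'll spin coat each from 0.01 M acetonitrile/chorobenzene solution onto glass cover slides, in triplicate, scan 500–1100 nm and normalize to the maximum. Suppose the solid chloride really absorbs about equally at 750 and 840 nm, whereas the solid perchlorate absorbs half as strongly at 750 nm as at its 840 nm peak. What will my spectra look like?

The beam passes through the slide as well as the film, so could the glass contribute to either band? Cover glass is only about 0.15 mm thick and is essentially transparent from 500 to 1100 nm. Its main effect is reflection, roughly 0.04 absorbance units and nearly flat, which a clean-slide baseline removes. A strongly absorbing cyanine spun from 0.01 M should give very roughly a few tenths of an absorbance unit. The glass has no band to add at 750 or 840 nm, and it is the same under both salts.

Normalizing to the maximum then removes differences in overall intensity from film thickness while preserving the relative band heights, so your triplicates should overlay closely.

The chloride will show a broad, double-humped or flat-topped band, close to 1.0 at both 750 and 840 nm. The perchlorate will look narrower, peaking at 1.0 at 840 nm with a shoulder of about 0.5 at 750 nm.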